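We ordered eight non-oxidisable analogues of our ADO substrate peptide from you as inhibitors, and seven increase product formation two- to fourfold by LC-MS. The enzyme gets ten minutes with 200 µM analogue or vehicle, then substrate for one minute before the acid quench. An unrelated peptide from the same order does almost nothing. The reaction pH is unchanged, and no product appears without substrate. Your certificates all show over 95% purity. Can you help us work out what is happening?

Our best guess is the preincubation. Binding without turnover may prime ADO, leaving it in a more active conformation after substrate displaces the analogue, so even an inhibitor could look like an activator. This is unproven for ADO, and the analogues may instead protect it from losing activity while waiting.

1. Compare adding analogue and substrate together against ten and thirty minutes of preincubation, each with vehicle and unrelated-peptide controls. Absolute rates rising above freshly diluted enzyme suggest priming. If vehicle activity falls and the analogues only preserve it, try fresh ascorbate, TCEP and Fe(II) against oxidation, or BSA against adsorption.
2. The analogues may improve product recovery or ionisation. Add one after quenching a vehicle reaction, and if the signal rises, use an isotope-labelled product standard.
3. If neither explains it, check for iron carried in with the peptides, which HPLC purity misses, by supplementing both reactions with 10 µM Fe(II).

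Retest all eight by adding enzyme last, with substrate at or below Km, since excess can hide competitive inhibition. Confirm hits by dose-response in the same order. Some enhancement can persist, so an unchanged rate doesn't exclude binding.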